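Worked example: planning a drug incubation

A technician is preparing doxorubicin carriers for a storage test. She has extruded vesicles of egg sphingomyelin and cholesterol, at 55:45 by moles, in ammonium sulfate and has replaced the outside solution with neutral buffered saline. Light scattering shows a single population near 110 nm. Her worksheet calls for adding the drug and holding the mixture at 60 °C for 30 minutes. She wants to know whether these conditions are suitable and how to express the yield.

Entrapment in such a preparation depends on the membrane admitting drug while retaining the ion gradient that traps it. The right temperature therefore follows from the membrane's composition. Span 60/cholesterol/Solutol niosomes are already permeable to doxorubicin at room temperature, and heating lowers their yield, apparently by letting the gradient escape.

The technician's vesicles consist of sphingomyelin and cholesterol, which form a tightly packed phospholipid bilayer. Warming speeds drug entry while leaving an adequate gradient, so she should follow the worksheet.

She adds about one part doxorubicin to ten parts lipid by mass, incubates at 60 °C for 30 minutes away from light, and cools the tube. She then removes free drug from a measured aliquot by gel filtration. After dissolving the collected vesicles and an equal untreated aliquot in acidified isopropanol, she measures both near 480 nm against matching standards. The percentage yield is 100 times the amount in the vesicles divided by the total amount. A further sample incubated for 60 minutes will show whether uptake had levelled off.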